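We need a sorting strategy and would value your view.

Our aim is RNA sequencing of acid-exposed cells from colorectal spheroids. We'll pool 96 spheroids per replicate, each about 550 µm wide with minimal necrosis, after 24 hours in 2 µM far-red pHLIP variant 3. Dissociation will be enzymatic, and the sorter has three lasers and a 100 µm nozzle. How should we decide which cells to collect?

Once you dissociate, position is lost and one intensity must speak for each cell's history. That is risky when a label can be acquired in two ways. Exposed surfaces pick up material just by contact, while sheltered sites that bind it durably can gather even more over time. Brightness then need not change in one direction with depth.

For you, contact labels the rim and acidity labels the core. Taking dim cells as the deep ones would miss your target, while taking every positive cell would dilute its expression signature with surface cells.

Your conditions give a moderate nonspecific rim, a trough at around 50-100 µm and a far brighter core, probably because inserted peptide persists through the long incubation. Confirm that pattern in your line on a few equatorial cryosections.

For the sort, incubate the intact spheroids with both pHLIP and K-pHLIP, on distinguishable dyes. The latter cannot undergo acid-driven insertion, and marks the rim without the core. Compensate for spectral overlap, collect pHLIP-positive, control-negative cells, and compare them with pHLIP-negative cells. Enrichment of oxidative phosphorylation and fatty acid metabolism transcripts would give indirect support that you collected the acid-exposed population.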